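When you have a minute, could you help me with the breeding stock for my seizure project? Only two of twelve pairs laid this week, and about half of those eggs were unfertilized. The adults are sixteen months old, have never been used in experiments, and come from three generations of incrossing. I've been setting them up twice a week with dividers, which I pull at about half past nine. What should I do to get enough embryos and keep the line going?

Your fish are probably past their peak and overused, with inbreeding adding to it. Outcross now to secure the line.

- Pair both sexes with unrelated wild types aged 4 to 10 months, alongside wild-type control pairs. This shows which sex is failing. If controls fail too, check water and lighting.
- Rest the others for two weeks with extra brine shrimp, then breed every 7 to 14 days.
- Pull dividers at lights-on if that's before half past nine, and tilt tanks to make a shallow end.

Raise 50 or more offspring from several pairs, genotyping if needed. They should breed in three months. Use sibling controls, since background affects seizure susceptibility. If outcrosses fail, ask your facility promptly about IVF and sperm freezing.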